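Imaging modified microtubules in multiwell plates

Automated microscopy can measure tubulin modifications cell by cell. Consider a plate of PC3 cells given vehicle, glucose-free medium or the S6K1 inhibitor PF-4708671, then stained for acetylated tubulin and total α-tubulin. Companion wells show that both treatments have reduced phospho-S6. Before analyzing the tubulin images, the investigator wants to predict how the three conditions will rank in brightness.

The expected order for acetylation is starved, then vehicle, then drug. Phospho-S6 suggests that the treatments should match, but it reports only catalysis. Stress that suppresses mTORC1 leaves S6K1 dephosphorylated at Thr389, whereas PF-4708671 leaves it hyperphosphorylated, a state reported to favor the nucleus. In the working model, dephosphorylated cytoplasmic S6K1 supports acetylation. By draining that pool, the drug resembles loss of the protein.

To test this, image a dose series at three hours and a time course at 10 µM, each with matched vehicle. Divide acetylated by total tubulin intensity in each cell, average by well, and divide by the vehicle value. Blot parallel wells for phospho-Thr389, phospho-S6 and their total proteins. Both phosphorylation signals should fall with starvation, while the drug should raise Thr389 phosphorylation as phospho-S6 falls. Include S6K1 depletion and re-expression for comparison, remembering that S6K2 may compensate.

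The drug prediction rests on limited immunoblot evidence, so measure the size of the decline yourself. Relocation remains an inference, which nuclear and cytoplasmic S6K1 staining can test.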